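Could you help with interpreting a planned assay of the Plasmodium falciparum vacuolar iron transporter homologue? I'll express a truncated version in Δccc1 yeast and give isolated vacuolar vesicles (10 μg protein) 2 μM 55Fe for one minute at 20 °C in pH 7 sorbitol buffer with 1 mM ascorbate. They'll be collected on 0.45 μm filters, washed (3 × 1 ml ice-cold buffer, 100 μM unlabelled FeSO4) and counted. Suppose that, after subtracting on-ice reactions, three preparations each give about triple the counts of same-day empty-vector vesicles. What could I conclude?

A filter counts any iron it retains, so I first wonder whether the label could be stuck outside the vesicles. To explain a tripling, that binding would have to depend on the expressed protein, be much greater at 20 °C than on ice, and survive three washes with unlabelled iron at fifty times the labelling concentration. Binding to lipid or filter should be shared by the empty-vector sample, while exposed sites on the protein should largely fill on ice or exchange during washing. Binding therefore seems unlikely to dominate.

I also consider whether expression simply yields healthier vacuoles with more background uptake. That would require a consistent threefold difference in activity per microgram across same-day preparations, which seems unlikely unless the yeast were grown under iron stress. Their main vacuolar iron importer, Ccc1, is absent from both.

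I would conclude that the truncated homologue mediates temperature-dependent iron uptake into yeast vacuolar vesicles, most likely as Fe²⁺ given the ascorbate. Uptake is about three times the control under these conditions, so roughly two-thirds of the corrected signal is attributable to the construct. The result does not yet establish affinity, proton coupling or the full-length protein's role in the parasite.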